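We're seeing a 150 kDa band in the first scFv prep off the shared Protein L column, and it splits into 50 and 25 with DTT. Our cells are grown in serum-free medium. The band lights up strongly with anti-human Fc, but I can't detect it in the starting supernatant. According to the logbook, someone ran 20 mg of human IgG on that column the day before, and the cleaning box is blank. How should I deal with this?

This is almost certainly human IgG carried over from the previous run. The chain sizes and anti-Fc signal identify it, and its absence from your supernatant points to the column. Protein L binds many human kappa antibodies, so any left behind would elute with your scFv.

Take the column out of use and tell its other users. Strip it with 0.1 M glycine, pH 2.5, then clean according to the resin's instructions, typically with 10 to 15 mM NaOH for about fifteen minutes, since Protein L tolerates less alkali than many Protein A resins. Clean the tubing and loop too. Re-equilibrate, run a blank elution and blot it for Fc. If it stays positive, replace the resin.

To rescue the prep, neutralise it and pass it over a little clean Protein G resin, collecting the scFv in the flowthrough. Avoid Protein A, which can bind VH3 scFvs and misses IgG3. Size exclusion on Superdex 75 or 200 also works well and removes aggregates. Repeating Protein L won't help, as both proteins bind.

Confirm removal by anti-Fc blot, remeasure the concentration and repeat any assays already done with this batch. For sensitive cell work or animal studies, I'd make a fresh prep on new resin and keep that column for your scFv alone.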